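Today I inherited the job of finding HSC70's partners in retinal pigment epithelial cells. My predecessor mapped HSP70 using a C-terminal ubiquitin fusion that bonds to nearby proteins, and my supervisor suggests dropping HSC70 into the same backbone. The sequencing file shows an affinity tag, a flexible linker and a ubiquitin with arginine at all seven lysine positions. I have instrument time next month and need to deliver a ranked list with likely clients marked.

Reusing a paralog's backbone would worry me if it encoded wild-type ubiquitin. HSC70 can then lose practically every hit while HSP70 looks fine, apparently because chains on lysine 48 lead to degradation. This ubiquitin has arginine at every lysine position, which includes 48. Those chains cannot start there, and both baits will carry the same variant, so I will use the backbone as suggested.

1. I will insert HSC70 and sequence the finished plasmid, leaving the ubiquitin as it is.
2. I will make a ΔGG version by removing the two final glycines, giving me a baseline that cannot attach to partners. I also need the same ubiquitin expressed without a chaperone.
3. Before scaling up, I want to see a ladder of conjugates on a blot of the active fusion, with none in the ΔGG lane.
4. I will budget for about twelve denaturing isolations of the active bait and twelve of ΔGG, since a much smaller set would miss many partners.
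5. After scaling intensities to the bait recovered, I will fill gaps from the bottom 5% of intensities. Each protein's enrichment will be its active mean divided by its ΔGG mean. Shuffling the labels 1,000 times will supply p-values, and I will call hits at a 5% false discovery rate.
6. Anything captured by ubiquitin alone comes off the list. Proteins that return in independent repeats go to the top, because individual lists vary considerably.
7. To mark likely clients, I will repeat the capture with the substrate-binding mutant V438F and note which partners disappear. The main co-chaperones should persist.

I cannot predict the number of hits in these cells, so I will judge success by whether familiar partners such as HOP, HIP and HSP90 turn up. The HSP70 construct needs no rebuilding, and cloning can start tomorrow.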